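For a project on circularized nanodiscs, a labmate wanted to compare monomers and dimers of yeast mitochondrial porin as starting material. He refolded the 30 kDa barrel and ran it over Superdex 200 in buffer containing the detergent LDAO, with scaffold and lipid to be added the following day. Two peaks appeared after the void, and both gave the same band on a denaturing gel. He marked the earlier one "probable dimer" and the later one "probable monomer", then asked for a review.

His reading is reasonable, and he should proceed with it.

Barrels like this one can elute in an unexpected order once they are crowded into a circularized disc. There, a second copy takes space from lipid inside a belt of set length, so a pair may run later than a single and even match a single in a smaller belt. This column, however, was run in detergent before any scaffold was added. Nothing limits the perimeter, and there is no enclosed bilayer to displace. Detergent coats whatever hydrophobic surface is exposed, so a dimer should be larger and elute first.

The ordinary checks will complete the work.

1. He should pool the middle of each peak separately and discard the valley and any void material. The LDAO must stay above its critical micelle concentration throughout.

2. He should rerun a portion of each pool in the same buffer. A stable species returns to its original position, whereas the reappearance of both peaks suggests that the forms interconvert.

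3. He should confirm the subunit number by light scattering combined with ultraviolet and refractive index detection, which allows the protein mass to be separated from that of bound detergent. Dividing the protein mass by 30 kDa gives the count, so he is looking for about 60 kDa in the early pool and 30 kDa in the late one. Soluble column standards alone would be misleading because they make no allowance for the detergent.

4. If that instrument is unavailable, he can crosslink both pools mildly at equal, low protein concentrations and compare them on a gel. Enrichment of a band near 60 kDa in the early pool would support his label.

He can then carry both pools into reconstitution as planned. The finished discs will need their own copy count, since assembly can redistribute the protein, but today's labels need no change.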